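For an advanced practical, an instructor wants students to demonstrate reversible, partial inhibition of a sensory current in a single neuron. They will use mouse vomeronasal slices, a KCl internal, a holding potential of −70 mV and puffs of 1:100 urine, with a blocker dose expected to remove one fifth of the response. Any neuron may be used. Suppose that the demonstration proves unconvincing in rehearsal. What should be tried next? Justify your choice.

Model answer: The demonstration relies on seeing the difference between two traces from one preparation. Such a difference is visible only if it exceeds the random wobble in each, and a convenient stimulus carries no guarantee of that. A failure may therefore reflect the size of the starting signal and say nothing about the treatment.

Dilute urine activates many vomeronasal neurons but draws only about 3 pA from each. Removing a fifth changes the trace by about 0.6 pA, much like the noise, and students would wrongly infer that the blocker does nothing. Raising the dose would abandon the aim of showing a modest, partial effect.

The instructor should next try 10 nM 17β-estradiol 3,17-disulfate (E1050). Responsive neurons give approximately 500 pA at the same voltage, so the class would be looking for a 100 pA step. This cannot be deduced from principle, since its cause is unknown, and the evidence is limited enough to need confirming in the teaching colony.

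Responders are uncommon, sometimes below 1%, so the instructor should locate them before the session by screening the apical layer, perhaps with calcium imaging. Students can then give focal 5 s pulses in vehicle, blocker and washout, and calculate 1 − I(drug)/I(control) for that cell.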